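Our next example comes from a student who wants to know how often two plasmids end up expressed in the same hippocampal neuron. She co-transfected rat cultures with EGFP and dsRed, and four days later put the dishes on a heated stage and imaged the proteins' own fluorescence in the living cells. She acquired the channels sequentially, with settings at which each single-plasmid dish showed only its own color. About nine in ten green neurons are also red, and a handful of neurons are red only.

Can she take that overlap at face value? There is a circumstance in which she could not. When cells are immunostained, some rabbit anti-RFP antibodies recognize EGFP as well, and a cell containing only EGFP comes out in both colors. But these neurons were alive, and the light came from the proteins themselves. With no antibody in the dish, that error has no way to occur. Her single-plasmid dishes also show that the optics keep the colors apart.

So she counts in the ordinary way. She outlines the cell bodies, subtracts background, sets each channel's threshold from cells lacking that reporter, and holds those thresholds fixed across the images. She then divides the number of double-positive neurons by the number of green neurons, and reports the mean and spread across independent cultures, listing the red-only cells separately.

Her reading stands: roughly ninety percent of the green neurons express detectable dsRed. That is unsurprising for plasmids delivered in one mixture, and she can get on with her experiment.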